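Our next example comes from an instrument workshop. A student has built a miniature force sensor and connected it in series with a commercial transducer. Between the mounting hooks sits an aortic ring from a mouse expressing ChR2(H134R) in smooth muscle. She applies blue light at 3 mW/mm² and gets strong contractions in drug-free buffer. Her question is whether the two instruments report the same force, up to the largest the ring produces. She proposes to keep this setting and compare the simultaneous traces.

Should we ask her to dim the lamp? Remember when brightness causes trouble. If you use contraction to measure L-type calcium channel block, intense light can conceal the drug's action, apparently by letting calcium in through ChR2. It can alkalinize the cells as well. For that sort of experiment, you would compare light-response curves with and without nifedipine and stay where nifedipine abolishes the response.

But look at what she is asking. She wants to know whether two instruments agree about one pull. She draws no conclusion about channels, and both sensors feel the same load whichever way the calcium arrived. Even if a pH shift changes that load, it changes it for both.

So she should go ahead at 3 mW/mm². She calibrates the reference transducer, zeroes both instruments, and records several contractions and relaxations. Then she plots one reading against the other, looking for a slope of one and an intercept of zero, and checks for lag and drift. A strong contraction usefully covers her whole range.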